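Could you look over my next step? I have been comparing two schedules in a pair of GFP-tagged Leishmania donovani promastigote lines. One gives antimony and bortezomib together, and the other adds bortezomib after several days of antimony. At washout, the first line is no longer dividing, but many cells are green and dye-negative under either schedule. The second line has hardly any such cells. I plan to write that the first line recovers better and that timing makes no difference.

Measure the fraction of cultures that regrow before making either claim. Wash several independent cultures per line and schedule, alongside antimony-only controls, and inspect them weekly for motile, multiplying cells. At a preset deadline, report regrown over total with a binomial interval. Confirm positives by passage and keep watching negatives.

Arrested cells can stay green and exclude dye yet never divide, whereas a few competent cells can repopulate a culture. Your ranking could therefore reverse, and schedules that stain alike may recover differently. Extra time will not necessarily rescue those green cells.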